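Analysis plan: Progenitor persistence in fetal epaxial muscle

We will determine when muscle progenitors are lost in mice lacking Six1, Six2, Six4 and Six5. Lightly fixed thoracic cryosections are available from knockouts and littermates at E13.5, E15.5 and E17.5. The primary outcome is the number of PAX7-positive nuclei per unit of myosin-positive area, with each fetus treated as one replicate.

Counting will begin only after staining detects PAX7 in residual mutant muscle at some stage. These deletions may lower PAX7 per cell, so citrate and Triton could label littermates well while making mutant progenitors seem to vanish early.

Neighboring mutant sections will receive citrate, acetone or both, each with a no-primary control, because acetone's benefit remains unquantified. Acetone treatment will last 10 minutes at −20°C, followed by 10 minutes of air-drying and then blocking. The condition giving the clearest specific mutant nuclei will be used throughout. Zeros lacking independent confirmation will be reported as "not detected under these conditions."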